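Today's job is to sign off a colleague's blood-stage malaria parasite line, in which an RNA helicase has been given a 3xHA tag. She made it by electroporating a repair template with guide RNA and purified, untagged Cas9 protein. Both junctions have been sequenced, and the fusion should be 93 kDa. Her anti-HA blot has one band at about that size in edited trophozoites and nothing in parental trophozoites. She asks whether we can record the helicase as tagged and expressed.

A lone band of this size makes me think about how the line was built. When Cas9 comes from a pDC2-type plasmid, it often carries 3xHA itself and can go on being made after selection ends. Anti-HA can then pick up the full enzyme at about 168 kDa and a presumed breakdown product at about 95 kDa. Both are missing from the parent, so an empty parental lane would not tell me whose band I was seeing.

She used untagged protein, though. No Cas9 gene went in, and no piece of the enzyme could bear an HA epitope. The only HA she introduced was in the repair template, and sequencing places it at the helicase locus. An extra Cas9-expressing control would answer nothing here.

I will read the blot in the normal way, checking that the tag is in frame and that the loading control shows comparable material in both lanes. Provided those are in order, a band of the predicted size found only in the edited line is good evidence, and I will enter the helicase as tagged and expressed.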